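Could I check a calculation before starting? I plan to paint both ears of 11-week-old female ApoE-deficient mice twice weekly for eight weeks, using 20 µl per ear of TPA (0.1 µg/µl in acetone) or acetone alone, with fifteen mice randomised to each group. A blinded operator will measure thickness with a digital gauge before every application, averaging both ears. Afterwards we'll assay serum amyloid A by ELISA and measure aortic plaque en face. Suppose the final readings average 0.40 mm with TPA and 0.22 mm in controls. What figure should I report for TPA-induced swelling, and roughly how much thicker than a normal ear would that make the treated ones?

The subtraction gives me 0.40 − 0.22 = 0.18 mm, but before calling the controls normal I should consider whether sixteen acetone applications could thicken an ear. Acetone strips surface lipids, and repeated barrier damage can cause mild epidermal hyperplasia. However, 20 µl evaporates quickly, and the skin has three or four days to recover between doses. Both groups also receive it, so the difference still measures the effect of adding TPA.

Acetone could therefore matter mainly for the comparison with a normal ear. Untreated adult mouse ears are roughly 0.20 to 0.25 mm thick, depending on the gauge, and 0.22 mm sits comfortably in that range. Even if acetone had added 0.02 mm, the ratio would only move from about 1.8 to 2.0. I see no sign of a solvent effect large enough to change the interpretation.

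I also notice that readings taken before each application capture the thickening that persists between doses, including hyperplasia and infiltrating cells, and will miss the acute peak of oedema. That affects how I would label the figure, while leaving the calculation intact.

I would report 0.18 mm of TPA-induced ear thickening over vehicle, stating the interval since the previous dose. Since 0.18/0.22 is 0.82, the treated ears are about 82% thicker than controls, or roughly 1.8 times the thickness of a normal ear.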